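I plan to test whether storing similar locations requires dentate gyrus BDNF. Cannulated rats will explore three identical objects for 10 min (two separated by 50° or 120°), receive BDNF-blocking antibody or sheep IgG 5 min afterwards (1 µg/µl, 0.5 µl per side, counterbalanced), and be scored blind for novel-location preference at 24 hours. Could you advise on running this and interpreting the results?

Your readout is the time a rat spends investigating each object, which depends on memory but also on movement, motivation and place preference. With no memory, it should divide its time about equally, provided you counterbalance positions and use fresh, clean copies. A rat that has lost interest in novelty could score the same, which is why the 120° condition is so useful.

The main alternative I would consider is antibody persisting until the test and disturbing retrieval or novelty seeking. IgG can remain in tissue for a day, but enough would have to stay active locally to impair behaviour, and a general impairment should affect 120° too. To mimic your predicted result, it would have to disrupt only the harder retrieval. That is possible, but less likely than interference with consolidation, when the antibody concentration is highest. An additional infusion about six hours after sampling would test this: it leaves at least as much antibody at testing, so intact performance would argue strongly against carryover.

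Spread beyond the dentate gyrus is the other limit. A 0.5 µl infusion is reasonably local, though some may reach neighbouring hippocampus, so verify the placements and check spread in a few animals.

I would run the design as planned. Habituate the rats to the arena and infusion handling, infuse slowly, and leave the injectors in briefly. Test with one object at the familiar distant site and one midway between the former pair. Calculate novel minus familiar time over their sum, report total exploration, and test the treatment-by-separation interaction. If IgG rats prefer the novel location at both separations, while antibody reduces preference only at 50° with exploration unchanged, that supports a requirement for dentate BDNF in consolidating similar locations. Impairment at both separations suggests a broader deficit, and controls at chance at 50° would make that comparison uninformative.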